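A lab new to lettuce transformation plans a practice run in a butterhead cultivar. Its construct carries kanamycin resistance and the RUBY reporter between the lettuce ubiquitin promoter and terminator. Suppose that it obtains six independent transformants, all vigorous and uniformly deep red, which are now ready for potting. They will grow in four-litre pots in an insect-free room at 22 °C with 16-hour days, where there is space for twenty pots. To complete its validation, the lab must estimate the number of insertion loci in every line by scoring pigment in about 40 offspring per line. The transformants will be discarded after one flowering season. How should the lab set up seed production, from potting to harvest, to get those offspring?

Can I simply let the six plants self? Lettuce normally self-pollinates readily, needs no insects, and should flower under long days at 22 °C in these pots. One locus would give about 40 × 1/4 = 10 green offspring, and two unlinked loci 40 × 1/16 = 2.5.

What could spoil that? RUBY converts tyrosine into betalain, and uniformly deep red plants with a ubiquitin promoter probably also express it strongly in their flowers. Diverting tyrosine or accumulating pigment might impair pollen or seed development, so the expression that makes scoring easy could leave few seeds to score.

Does their vigour rule this out? No, because healthy leaves do not establish fertility. Nor do six independent lines protect me, since all share strong expression and every one must yield offspring. Sterility is only an inferred risk, but if I waited for empty heads before sowing partners, those could flower too late.

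What would rescue a line? Wild-type pollen would overcome a pollen or anther defect, and there are 20 − 6 = 14 spare places. If the female side failed instead, I could try the reverse cross, although accidental selfing of the wild type would inflate the green count.

Would crosses still reveal locus number? Yes, one locus would give 40 × 1/2 = 20 green offspring and two would give 40 × 1/4 = 10. Because ten greens means different things in a self and a cross, the seed cannot be pooled.

What would I do, then? I would pot all six, let them self under breathable bags, and harvest each line as its heads ripen, about two to three weeks after flowering. As one precaution, I would sow untransformed plants of the same cultivar in three staggered batches of four, starting at potting. Any line whose first heads lack plump seed would then receive their pollen on successive mornings, after its own is washed off, with reverse crosses if that fails. As the other, I would tag crossed heads and harvest and score them separately.

I am unsure that selfing alone will suffice, but fairly confident that this plan will provide 40 offspring per line.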